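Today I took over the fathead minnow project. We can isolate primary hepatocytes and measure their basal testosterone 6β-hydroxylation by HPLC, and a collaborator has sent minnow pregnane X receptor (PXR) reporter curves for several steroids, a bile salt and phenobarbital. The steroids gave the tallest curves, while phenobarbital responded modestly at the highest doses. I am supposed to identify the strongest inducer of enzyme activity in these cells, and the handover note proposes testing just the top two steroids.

I should not shorten the list by curve height. In zebrafish, a reporter roughly locates the inducing concentrations but can put the maxima in the wrong order. Millimolar phenobarbital can yield about double the hepatocyte activity of androstanol, the stronger reporter agonist, although fish lack the constitutive androstane receptor. Liver cells might be removing steroids and bile salts. That explanation is unproven and I cannot assume minnows behave alike, so I need to measure the order myself.

First, I will keep every compound class and center each dilution series on its minnow reporter EC50, the half-maximal concentration. Phenobarbital will go to about 3 mM, since stopping at 100 μM could make it look inert. Every series gets vehicle and viability controls.

Second, I will start with 48 hours of exposure, adding a shorter and a longer time because that choice is borrowed from zebrafish.

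Third, I will fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with C as concentration and n as slope. Whether the assays agree on EC50 and whether they agree on the order of maxima are separate questions.

Fourth, I will measure ethoxyresorufin O-deethylase in parallel, with an aryl hydrocarbon receptor agonist as a reference. Matching potencies for the two enzyme activities would point toward that receptor. Hydroxylation rising alone, at concentrations active in the reporter, would suggest PXR.

Fifth, I will integrate the 6β peak separately so that unresponsive products cannot dilute it, and repeat the comparison with flurbiprofen, which may rank the inducers differently.

Sixth, if a steroid or the bile salt falls short, I will analyze the spent medium for parent compound or redose during exposure.

It is also possible that nothing will work, since basal activity does not guarantee inducibility. Whatever I recommend will apply only to cultured minnow hepatocytes.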